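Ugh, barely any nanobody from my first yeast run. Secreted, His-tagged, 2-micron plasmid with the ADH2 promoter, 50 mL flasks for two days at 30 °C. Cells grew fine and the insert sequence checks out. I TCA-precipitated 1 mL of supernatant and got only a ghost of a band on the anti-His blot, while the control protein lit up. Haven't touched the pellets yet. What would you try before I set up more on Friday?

Blot the pellets first, running equal culture equivalents of lysate and supernatant.

1. If both are faint, suspect weak induction, my best bet. ADH2 needs glucose exhausted, and in minimal medium it can stay weak even then, despite being strong in ethanol-grown cells. Grow a selective starter, then use YP with 1% glucose in baffled flasks, sampling at 48, 72 and 96 hours. If you need minimal medium, test the SSA1 promoter for a two-day harvest, or HXT7 for one day, since both rise as glucose runs out.
2. If the pellet is strong, secretion is limiting. Try 20 to 25 °C, then another leader. A larger band suggests unprocessed precursor.
3. If you see smaller bands, suspect proteolysis. Buffer to pH 6 and try a protease-deficient strain.

Also spike your control protein into spent medium before TCA, since dilute proteins precipitate poorly. If recovery is low, add 0.02% deoxycholate first, or capture 10 mL on nickel resin at pH 8.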